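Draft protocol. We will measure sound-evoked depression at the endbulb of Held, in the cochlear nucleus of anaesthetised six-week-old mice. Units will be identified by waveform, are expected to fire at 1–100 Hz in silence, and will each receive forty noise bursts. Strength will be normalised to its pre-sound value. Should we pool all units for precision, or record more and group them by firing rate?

Comments. Some units will be delivering the treatment to themselves throughout the control period. Prior exposure uses up part of a response, so the deliberate exposure seems weak. Legumes raised with a little nitrate pose this problem: their nodule oxygen-carrier genes may be partly repressed before the test nitrate arrives.

Fast-firing units resemble those plants, and pooling them could understate depression.

At the nearby calyx of Held, young adult C57BL/6J mice are preferred because 129S2 × C57BL/6J hybrids fire spontaneously at least twice as fast and barely depress further, probably being tonically depressed. Whether endbulbs behave similarly needs checking, so take the second option.

1. Pilot in C57BL/6J at 30–60 days, with hearing confirmed.
2. Plot each unit's normalised strength against spontaneous rate.
3. Group provisionally at 20 Hz, the boundary used for the calyx.
4. If quieter units depress more, size the cohort by how often you find them.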